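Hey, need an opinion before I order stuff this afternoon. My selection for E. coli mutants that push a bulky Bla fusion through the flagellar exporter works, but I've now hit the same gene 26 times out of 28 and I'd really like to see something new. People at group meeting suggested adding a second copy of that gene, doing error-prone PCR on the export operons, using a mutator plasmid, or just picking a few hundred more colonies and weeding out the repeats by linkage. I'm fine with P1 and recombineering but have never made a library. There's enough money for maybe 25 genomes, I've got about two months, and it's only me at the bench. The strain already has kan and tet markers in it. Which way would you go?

I'd add the second copy, assuming your repeat hits are loss-of-function alleles. Both copies would then have to fail, so that class nearly disappears and the rarer ones come through. Stops, frameshifts or IS insertions among your 26 would be good evidence. If they're clustered missense changes, they may be dominant, and a second copy won't help.

Recombineer the gene with its own promoter into a neutral site far from the native locus, using chloramphenicol resistance, then P1 it into your clean selection strain. Order those primers today, plus sets for Sanger sequencing each copy separately and making a gentamicin-marked fliP deletion. Transduce the second copy into two or three existing mutants too. If they become ampicillin sensitive again, the trick works. Recheck the new parent's MIC, since extra dosage could shift your selection window.

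Then plate 30 to 50 independent cultures at a couple of ampicillin concentrations, using ten to twenty times more cells in total, spread over extra plates. Keep one colony per culture and restreak it, because leaked Bla supports satellites.

Blocking the common class also enriches for secY (prl) mutants, which let Sec export Bla without a signal peptide. They could be a large share, though that's uncertain with your bulky fusion. Before spending a genome, P1 in the fliP deletion and set aside isolates that stay resistant, since they bypass the flagellar exporter. Check the fusion and its promoter by Sanger in the rest. I'd sequence the parent, up to twenty new mutants and your two odd ones if they're still unidentified and pass the same test. Allow two weeks for construction, three for selection and sorting, and the remainder for sequencing and confirmation by P1.

If the repeats prove dominant, or the new selection yields nothing flagellar, go to error-prone PCR on one or two export genes, such as flhA or flhB. It reaches rare substitutions, but only where you aim it, and a first library could eat most of your two months. A mutator would mostly give you the same gene plus passenger mutations, and linkage testing means hundreds of transductions to keep about one colony in fourteen.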